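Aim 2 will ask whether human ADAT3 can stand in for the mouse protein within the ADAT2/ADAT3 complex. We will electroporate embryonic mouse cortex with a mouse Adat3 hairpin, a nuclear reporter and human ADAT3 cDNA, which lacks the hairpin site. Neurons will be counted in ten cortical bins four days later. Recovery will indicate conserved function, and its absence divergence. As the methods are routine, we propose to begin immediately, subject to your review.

Review: This aim draws a conclusion from a negative result after introducing a lone member of an interdependent pair. Such proteins can fail for reasons unrelated to their sequence. If the host has little unoccupied partner, the extra copies probably remain unassembled and may come out of solution.

That is a real obstacle here, since even mouse ADAT3 does not restore migration when added alone. Insufficient ADAT2 is the suggested explanation. The human protein would probably fail too, however well conserved it is, and you would report a species difference. Adding a mouse ADAT3 control would only shift the blame to the hairpin when that failed as well.

I would hold the start until an ADAT2 plasmid is included. Rescue of this knockdown requires the partner that you haven't depleted, and failure without it demonstrates neither divergence nor an off-target effect. First establish recovery with resistant mouse ADAT3 plus mouse ADAT2 under matched promoters, against empty vector, each single subunit and a non-targeting control. Choose the lowest ADAT3 dose that rescues fully, and check that the pair doesn't disturb migration without knockdown. Then swap in human ADAT3 at a comparable protein level, keeping mouse ADAT2 in the mix.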